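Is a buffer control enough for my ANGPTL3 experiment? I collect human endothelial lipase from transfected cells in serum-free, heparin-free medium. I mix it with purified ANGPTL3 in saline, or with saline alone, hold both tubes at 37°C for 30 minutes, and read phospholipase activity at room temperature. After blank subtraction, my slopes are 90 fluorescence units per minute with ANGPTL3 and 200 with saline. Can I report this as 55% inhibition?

Yes. Your calculation is right: 1 − 90/200 = 0.55.

The thing I look for in a protocol like this is heparin, which people often use to release more enzyme from the cells. At around 1 U/ml and 37°C, it can make soluble endothelial lipase lose activity faster, while also preventing inhibition by ANGPTL3. If it were in only one of your tubes, the extra decay could pass for inhibition. If it were in both, it could hide a real ANGPTL3 effect. You would then need separate baselines with and without it.

You collected in heparin-free medium and added only protein and saline, so neither concern applies. The enzyme does lose plenty of activity on its own during half an hour of warming, but your saline tube spent the same time at the same temperature and already accounts for that.

Keep the design you have. Take the slopes from the linear part of each trace, repeat with independent enzyme preparations, and report the inhibition together with the ANGPTL3 concentration, incubation time and temperature.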